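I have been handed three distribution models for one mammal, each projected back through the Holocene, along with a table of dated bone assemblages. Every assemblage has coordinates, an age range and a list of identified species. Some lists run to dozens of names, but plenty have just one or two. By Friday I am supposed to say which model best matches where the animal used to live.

Most people would first delete the short lists, expecting cleaner absences and sharper discrimination. But that also changes which places I test. If rich assemblages sit mainly in predicted-suitable country, including those lacking my animal, I lose easy true negatives along with missed presences. I should therefore expect specificity, the true skill statistic (TSS) and AUC to slip while sensitivity and precision climb. The evidence is narrow, so I will check by comparing the fractions of poor and rich sites predicted suitable, keeping presences and absences apart.

What filtering can tell me is whether my winner stays the winner. I will set thresholds from modern data and place each record in every time slice its dates overlap. Then I will score everything and step the minimum richness up by one towards ten, stopping if either class runs short. At each step I will log counts and prevalence and rank the three models.

Absences stay doubtful throughout, so sensitivity, F2 and Sørensen get most weight. Modern fit, fossil TSS and AUC, and the scores for predicting presence everywhere will help expose an overgenerous map.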